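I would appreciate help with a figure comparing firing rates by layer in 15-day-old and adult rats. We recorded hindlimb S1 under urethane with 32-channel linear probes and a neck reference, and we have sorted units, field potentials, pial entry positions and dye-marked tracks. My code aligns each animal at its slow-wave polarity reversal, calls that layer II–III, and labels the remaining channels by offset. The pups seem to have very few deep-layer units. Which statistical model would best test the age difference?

Relabel the pup channels before fitting anything, because your alignment could create that shortage. The reversal marks layers II–III, near 400 µm, in adults. At days 14–16 it is a gradual transition around 750–900 µm, in layers IV–V. Your code therefore labels pup units roughly 350–500 µm too superficially. The largest negativity is no substitute, as it lies in layer VI in pups and layer V in adults. These shifts reflect immature middle-layer synaptic currents in layers of already adult-like thickness, so a size correction will not help.

1. Realign every recording to the pia.
2. Read layer boundaries along the dye tracks. Divide histological depths by the square root of the ratio of processed to unprocessed section area.
3. As a cross-check, plot mean squared 0.5–3 Hz voltage by depth and confirm opposite polarity around the trough. The pup range comes from few animals, so trust your histology if they disagree.
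4. Reassign the units and recount them.

Then fit firing rate against age, layer and their interaction, with animal as a random effect.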